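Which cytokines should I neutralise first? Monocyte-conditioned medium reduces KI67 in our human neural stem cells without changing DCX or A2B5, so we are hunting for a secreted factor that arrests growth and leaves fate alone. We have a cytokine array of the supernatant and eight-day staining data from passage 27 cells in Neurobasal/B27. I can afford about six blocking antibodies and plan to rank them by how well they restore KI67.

Hold the order until you know which activity you are hunting. Your shortlist assumes that fate is unaffected, but Neurobasal/B27 can conceal differentiation while the fall in proliferation remains visible. By passage 27, the glial response may also be gone and the neuronal response weakened. You could discard the very candidates that matter.

1. Recover cells below passage 10 and assay them in KnockOut DMEM/F-12 with 2% B27. These two changes matter most. Keep a parallel Neurobasal/B27 arm, and include your older cells if you want to separate the two causes.

2. Condition serum-free StemPro neural medium with one million monocytes per millilitre for 48 hours, then check viability. Avoid Neurobasal/B27 here because monocytes survive less well in it. Avoid RPMI with 10% serum because it can suppress differentiation by itself.

3. Apply the same batch to every arm at 5%, 12.5% and 25% for eight days. Pair each dose with cell-free medium incubated the same way, and run a known differentiation inducer in each base.

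4. Score all three markers over independent experiments and fit percent positive ~ conditioning × basal medium × dose + (1 | experiment). Add donor effects for multiple donors, and conditioning × passage if you kept the older cells. Look at the interactions, and plan enough replication to detect increases of less than twofold.

5. Now choose the antibodies. If DCX or A2B5 rises, widen the shortlist to array hits that could influence differentiation. Do the blocking under the responsive conditions, with isotype controls and all three readouts. If both remain flat in young cells across media where the inducer works, your growth-focused shortlist is reasonable.

The medium effect has only preliminary support from one cell line, and its mechanism is unknown. Your parallel arms will show whether it affects you before you spend the antibody budget.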